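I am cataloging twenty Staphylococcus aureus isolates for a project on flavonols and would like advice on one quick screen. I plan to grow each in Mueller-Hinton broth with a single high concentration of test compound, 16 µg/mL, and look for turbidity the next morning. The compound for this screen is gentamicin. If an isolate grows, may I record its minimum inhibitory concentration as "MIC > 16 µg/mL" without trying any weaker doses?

Growth at a high concentration rules out inhibition at lower ones only when inhibition does not fall as the dose rises. That condition fails for kaempferol, quercetin and galangin in broth cultures of a reference S. aureus strain, where turbidity returns at two to four times the MIC. Results for those flavonols differ between labs, which is why each is checked across a full series on the strain in use.

Your wells contain gentamicin. It dissolves freely, adds no cloudiness at this dose, and has a well-established response in broth susceptibility tests: concentrations above the MIC keep preventing growth. An isolate that grows at 16 µg/mL will also grow at 8 or 4, so the ordinary reading is right.

Go ahead with your single concentration. Inoculate each isolate at about 5 × 10^5 CFU/mL, with your usual growth and sterility controls, and incubate overnight as planned. Enter "MIC ≤ 16 µg/mL" for isolates whose wells stay clear and "MIC > 16 µg/mL" for those that grow.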